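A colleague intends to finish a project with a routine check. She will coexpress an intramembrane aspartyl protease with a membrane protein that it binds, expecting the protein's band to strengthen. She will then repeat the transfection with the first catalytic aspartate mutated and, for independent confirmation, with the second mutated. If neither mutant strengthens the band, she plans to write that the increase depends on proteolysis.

The second mutant offers less confirmation than it seems to, since it shares the limitation of the first. With overexpressed SPPL2c and Frey, either substitution weakens binding, ends cleavage and removes the increase in Frey. That pair would pass her test. Nevertheless, a PAL-motif mutant that cannot cleave still produces the increase. How far this carries over to her protease is an open question, but a bound partner that becomes more abundant is good reason to check.

She needs a way to inactivate the enzyme while sparing both aspartates, and the PAL motif is the first place to try. She should compare vector, wild type and both classes of mutant in repeated transfections with matched protease expression, blotting a known substrate to verify inactivity.

An increase that survives in any inactive mutant should not be called proteolytic. Loss with both classes favors proteolysis once co-immunoprecipitation shows that binding is preserved.

I recommend that she add the PAL construct and, meanwhile, write only that the increase depends on the aspartates if those mutants fail.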